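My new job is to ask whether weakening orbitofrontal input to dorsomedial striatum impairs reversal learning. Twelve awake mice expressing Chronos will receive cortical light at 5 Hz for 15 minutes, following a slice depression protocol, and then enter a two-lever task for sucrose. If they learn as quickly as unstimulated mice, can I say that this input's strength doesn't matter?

I notice that the manipulation itself is never measured. Its effect is taken on trust from another setting, and such effects don't always survive the move. If the light weakens nothing, I will be comparing two groups with equally strong inputs, and could dismiss a pathway that matters.

So I couldn't say it. Limited evidence in awake mice suggests that 5 Hz, like theta-burst, barely moves this response, while five minutes at 60 Hz depresses it strongly. Results elsewhere are mixed, with some slice protocols working well, so I must check ours.

Before any behaviour, I will record striatal responses for 30 minutes on each side of induction, comparing 5 Hz and 60 Hz with time-matched mice receiving only test pulses. I will adopt whichever depresses responses beyond control drift, and track movement, since slowing after 60 Hz could pass for poor learning.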